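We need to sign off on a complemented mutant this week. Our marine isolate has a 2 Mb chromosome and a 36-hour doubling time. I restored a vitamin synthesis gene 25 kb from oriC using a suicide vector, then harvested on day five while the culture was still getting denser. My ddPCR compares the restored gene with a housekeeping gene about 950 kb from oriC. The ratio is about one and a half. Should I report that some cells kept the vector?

That report could condemn a correct strain. Replicating cells hold extra copies of DNA near oriC, and slow growers can spend enough of their cycle replicating for one insert to give your ratio.

Repeat the duplex with a single-copy reference within 10 kb, outside the homology arms and vector. Calculate −ln(negative fraction) for each channel and divide insert by neighbor. In wild type at the same growth stage, measure insertion-site/neighbor for your baseline and neighbor/housekeeping for the actual bias, without assuming any fork speed. Suspect retained vector if insert/neighbor reproducibly exceeds that baseline.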